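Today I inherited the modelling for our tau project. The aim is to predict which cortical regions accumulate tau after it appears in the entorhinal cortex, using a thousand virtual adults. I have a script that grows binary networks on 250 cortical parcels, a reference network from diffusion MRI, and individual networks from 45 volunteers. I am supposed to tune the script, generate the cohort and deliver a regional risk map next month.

Ordinarily I would tune for the lowest max(KS), taking the widest cumulative-distribution gap over degree, clustering, betweenness and edge length, but that chiefly rewards good short-range structure. Relocating short edges disrupts clustering and gets noticed. Relocating long ones gets noticed less, despite changing the hubs more. My simulated tau will travel through exactly those long edges and hubs.

First I need to learn what the score means here, since the asymmetry has little replication behind it. I'll gradually replace reference edges with unconnected pairs of about the same length, never moving an edge twice. I'll go shortest first, longest first and randomly, average about 30 repeats each, and plot the four KS terms beside nodal degree correlation.

Then comes the deciding measurement. For each candidate, what fraction of real edges does it contain under 30 mm, between 30 and 90 mm, and over 90 mm? What fraction of its own edges in each class are false? How well do its degree ranks correlate with the reference? A well-scoring network could miss nine in ten long connections or more. I'll inspect interhemispheric edges separately, as they can be easier to recover.

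I also want two controls, one fitted on distance alone and another on similarity between smoothed random maps. If they tie with our rule, I can't call its score biological evidence.

Our volunteers supply the pass mark. With parcellation and density held equal, the model should resemble the data as closely as they resemble each other, on both max(KS) and degree correlation.

Finally, I'll take the rule's top quartile of likely edges in each 10 mm window and see whether their hit rate beats the window's density. If it doesn't at long distances, the rule needs replacing, and reranking its output probably won't help. Meanwhile, I would build the risk map from the volunteers' measured networks.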